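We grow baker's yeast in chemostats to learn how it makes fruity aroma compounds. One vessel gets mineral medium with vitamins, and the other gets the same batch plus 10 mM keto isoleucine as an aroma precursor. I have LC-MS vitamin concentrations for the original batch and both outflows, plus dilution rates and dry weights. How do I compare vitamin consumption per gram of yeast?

Assay riboflavin in both finished feeds first, using standard addition. Keto isoleucine can deplete it without cells, perhaps by over half, so the original batch value could credit your yeast with vitamin it never received. Thiamine forms adducts but barely changes. Evidence is limited and comes from mammalian medium, so test your feeds both fresh and after cell-free holds under running conditions. For each vessel, multiply dilution rate by its own inlet minus outlet concentration, subtract chemical loss in the vessel, and divide by biomass concentration. Restore any missing riboflavin before attributing differences to the precursor.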